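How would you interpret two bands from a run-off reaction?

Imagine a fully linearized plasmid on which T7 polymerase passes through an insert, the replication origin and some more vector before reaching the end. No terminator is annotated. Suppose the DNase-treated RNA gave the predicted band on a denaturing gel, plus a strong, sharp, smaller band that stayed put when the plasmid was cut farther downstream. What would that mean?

A band stays put when its RNA ends at a fixed place within the template, whereas run-off RNA grows as the cut moves outward. Random degradation would tend to give a smear.

Count the smaller band's length from the transcription start. If you land inside the origin, suspect that region. T7 transcripts end there on a pJET1.2 derivative, where they make up roughly half of the product, and on at least one other plasmid. A terminator-like sequence is one possible explanation, and a map need not show any terminator for this to happen.

To check your plasmid, cut a third sample just before the origin and transcribe all three side by side. The early cut should replace the shared band with a slightly shorter run-off.

If it does, end future templates before the origin with a cut or reverse primer. If you need more length, first try extra insert or an origin-free template, and inspect that RNA for stops of its own. Where redesign is impossible, gel-purify the upper band.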